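A fluorescent reporter is supposed to separate activated from resting fibroblasts in injured mouse hearts. Early on, most activated cells don't yet glow, probably because the reporter is delayed. The bright fraction is largely genuine, while the dark one is mixed. In general, trustworthy positives tell you nothing about how many cases were missed.

**Exercise**

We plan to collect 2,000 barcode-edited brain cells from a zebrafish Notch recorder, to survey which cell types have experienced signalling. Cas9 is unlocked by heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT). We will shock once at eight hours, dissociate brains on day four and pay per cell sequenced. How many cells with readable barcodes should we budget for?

**Solution**

Like the heart sort, this survey relies on a label reaching its targets in time, and a partial label yields a small, possibly unrepresentative sample. Edited cells match the bright fibroblasts, and cells lacking excision hide among the negatives. At roughly one edited barcode in five, you would need 10,000 cells and could underrate poorly induced types. Unlike a delayed glow, missed excision won't be cured by waiting.

Three well-spaced shocks hardly help, but frequent ones raise editing to roughly four in five without noticeably increasing mortality. Keep the early shock and hold embryos in 10 µM 4-OHT. At 24 hours, start 16 thermocycler rounds, one embryo per PCR tube, alternating 37°C (25 minutes) with 28.5°C (45 minutes). Budget about 2,500 readable cells, plus extra because larger deletions leave some barcodes unmappable. These yields rest on few fish, so pilot before ordering.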